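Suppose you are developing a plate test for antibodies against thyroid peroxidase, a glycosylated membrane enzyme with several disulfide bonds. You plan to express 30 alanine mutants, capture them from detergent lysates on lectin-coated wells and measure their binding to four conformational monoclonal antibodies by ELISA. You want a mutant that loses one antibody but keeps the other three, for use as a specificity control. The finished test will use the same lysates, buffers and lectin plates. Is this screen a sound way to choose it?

Run the ELISA as planned, with each antibody in its linear range. The procedure follows from how a well produces its reading.

Write the reading as S = B + kN, where B is background, N is the amount of specifically bound antibody and k is the signal per unit of antibody. N depends on how much antigen the lectin holds and how well that antigen binds the antibody.

1. The reading is informative only while it responds to changes in binding. Titrate each antibody against wild type, and choose a concentration in the linear part of the curve.
2. A mock-transfected lysate contains no antigen, so it estimates B. Subtracting it leaves kN.
3. For one antibody on one plate, mutant and wild type share k. Division cancels it, giving relative binding R = 100 × (mutant − mock)/(wild type − mock).
4. A shortage of antigen also lowers R, so measure expression and discard mutants below 40% of wild type. Discard those with all four antibodies below 50% as well.
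5. A selective loss lowers one R and spares the rest. Look for a value below 25% with the chosen antibody and above 75% with the other three.

Nothing in this calculation removes the influence of sample preparation, so R describes solubilized, captured protein. That becomes a problem when R is used to claim that a fold tolerates substitution. In a heavily glycosylated, disulfide-rich viral envelope protein, mutants can pass this ELISA yet look globally misfolded by flow cytometry of fixed, permeabilized cells, for reasons that remain unknown.

Your finished test, however, presents the antigen exactly as your screen does. R is the very quantity you need, and a different result in cells would not change your choice. Select the control mutant from the titrated ELISA alone.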